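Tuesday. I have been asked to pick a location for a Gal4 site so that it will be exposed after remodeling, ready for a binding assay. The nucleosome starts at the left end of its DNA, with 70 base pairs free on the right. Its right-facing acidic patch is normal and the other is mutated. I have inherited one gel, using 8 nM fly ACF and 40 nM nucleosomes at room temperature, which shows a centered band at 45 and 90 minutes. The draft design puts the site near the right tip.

Whether that tip stays exposed depends on where the octamer stops, and this gel cannot tell me. ACF moves it toward the intact patch, which means rightward through the center. It could end up covering the very site we want open.

Would I have seen that by 90 minutes? Probably not. ACF binds in pairs, so no more than 8/(2 × 40), one nucleosome in ten, has a pair at any moment. Sliding should also slow as the DNA ahead runs out. The band could sit high for hours and need days to come down. I will hold the DNA order and do the following.

First, I will repeat the reaction, taking aliquots at 0, 1, 4, 16 and 60 minutes and at 4, 17, 48 and 90 hours. Beside it goes a tube with 100 nM ACF, sampled additionally at 15 and 30 seconds, to show me the likely destination early. These two tubes matter most.

I also need symmetric wild-type nucleosomes as a centering reference, and a tube without ATP kept for all 90 hours to reveal spontaneous sliding or decay.

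Next, I will express centered, end-positioned and free DNA as fractions of each lane. If hexasomes or free DNA appear only with ATP, they may be real products of sliding off the end.

I will call it finished only if widely separated samples, such as 17 and 90 hours, agree and resemble the 100 nM result. A mismatch probably means an unfinished reaction. If it stalls, one aliquot gets fresh ATP and another gets enzyme. The multi-day timing is only qualitatively established, so if my bands are still shifting, I will report just the direction.

Finally, I will map the product by histone-DNA cross-linking, since both ends look alike on a gel. If the octamer has gone right, the Gal4 site belongs in the vacated DNA on the left.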